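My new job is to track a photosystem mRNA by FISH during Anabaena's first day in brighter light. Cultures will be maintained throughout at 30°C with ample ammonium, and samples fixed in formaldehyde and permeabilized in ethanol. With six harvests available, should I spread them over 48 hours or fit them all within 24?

Ending a probe-based series at 24 hours gives me pause, since a barrier arising along the way can fake a loss. Agar probably shelters test bacteria from some antibiotics in that fashion, making real producers look inactive.

After nitrogen step-down, heterocysts label until about 20 hours, turn blank at 24 and label again at 48, probably as their envelope closes and then leaks. There I would sample onward, and avoid assuming that late positives were new proheterocysts.

That requires a heterocyst envelope, though, and ammonium suppresses differentiation. My filaments will consist of vegetative cells, so there is no such gap to outwait. All six harvests go within the first 24 hours, with the ordinary ethanol treatment.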